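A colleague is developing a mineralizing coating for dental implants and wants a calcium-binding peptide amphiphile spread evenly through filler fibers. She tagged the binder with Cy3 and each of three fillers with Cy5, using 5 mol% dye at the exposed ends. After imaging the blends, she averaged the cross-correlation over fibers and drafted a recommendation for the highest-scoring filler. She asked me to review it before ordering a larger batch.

Most reviewers would first request more fibers and another replicate. That would sharpen the means while preserving any dye bias. Even sparse labels far from the β-sheet region may affect each blend differently, so consistent colors do not guarantee a fair comparison. How sensitive these particular molecules are is unknown.

My main request is to remake every blend with Cy5 on the binder and Cy3 on the filler. Compare per-fiber distributions as well as means, without pooling assignments. If the order changes, or scores move about as much as the fillers differ, withdraw the imaging ranking.

The purchase should rest on unlabeled material. At fixed total concentration, measure circular dichroism of fully assembled blends and calculate θmix − [xθbinder + (1 − x)θfiller] across binder fractions x. Departures beyond replicate error suggest mixing, although similar pure signals make a null result uninformative. Then follow each monomer's deuteration in D2O by mass spectrometry, alone and blended. Prefer the filler whose kinetics converge with the binder's, provided circular dichroism agrees.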